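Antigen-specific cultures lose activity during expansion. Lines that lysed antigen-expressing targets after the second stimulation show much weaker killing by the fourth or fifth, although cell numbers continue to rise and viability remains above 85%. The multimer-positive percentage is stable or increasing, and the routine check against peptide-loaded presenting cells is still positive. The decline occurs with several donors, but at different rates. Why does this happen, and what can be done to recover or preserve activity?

Most likely, repeated stimulation is selecting low-avidity cells, which still bind multimer and recognize abundant peptide but miss naturally processed antigen. Exhaustion comes next, then targets losing antigen or HLA.

Compare early and late cultures in a peptide-titration killing assay, including antigen-expressing targets. A higher EC50 suggests avidity loss, while poor killing at saturating peptide suggests exhaustion. Losing a sensitive minority may barely move the EC50, so titrate to about 10 pM and also compare low-dose killing at matched multimer-positive cell numbers. If early cells also miss the antigen-expressing targets, thaw fresh targets and check for mycoplasma.

For avidity loss, restart from early stocks with 10 to 100 times less peptide, or clone cells that respond to those targets. Tired cultures may partly recover after several antigen-free days in IL-7 and IL-15 (5 ng/mL each). In future, freeze after the second stimulation and restimulate only every 10 to 14 days.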